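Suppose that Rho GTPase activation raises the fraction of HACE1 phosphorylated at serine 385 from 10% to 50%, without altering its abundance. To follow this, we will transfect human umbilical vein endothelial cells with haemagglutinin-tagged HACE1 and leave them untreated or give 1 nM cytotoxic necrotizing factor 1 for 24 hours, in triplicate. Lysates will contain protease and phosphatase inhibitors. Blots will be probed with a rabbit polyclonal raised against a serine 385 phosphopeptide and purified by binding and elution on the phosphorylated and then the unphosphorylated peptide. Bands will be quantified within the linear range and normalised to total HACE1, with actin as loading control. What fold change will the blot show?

Going from 10% to 50% occupancy would give a fivefold rise if the antibody saw only phosphorylated serine 385. The inhibitors should preserve that difference, and normalising to total HACE1 should handle any effect of treatment on expression of the tagged construct.

What do the purification columns select, though? The first captures antibodies that bind the phosphopeptide, including both those that need the phosphate and those that recognise the surrounding residues. On the second, unphosphorylated column, the phosphospecific antibodies flow through. Binding and eluting at that step keeps the antibodies that recognise both peptides and discards the ones I want.

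Could enough phosphate preference survive? If unphosphorylated HACE1 gave even half the signal of the phosphorylated form, the ratio would be only 0.75 divided by 0.55, or about 1.4. Here the antibodies have been selected for binding both forms, so I expect little preference. I would effectively be dividing one total HACE1 signal by another, and neither linear detection nor actin would reveal the problem.

I expect the blot to show about onefold, meaning no apparent change, despite the real fivefold increase. I would repurify the serum, keeping the eluate from the phosphopeptide column and then the flow-through from the unphosphorylated column. Before using it, I would confirm that the signal disappears with phosphatase treatment and with an S385A mutant. If the purification was simply misdescribed and the flow-through was kept, those same controls would establish whether a result near fivefold is attainable.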